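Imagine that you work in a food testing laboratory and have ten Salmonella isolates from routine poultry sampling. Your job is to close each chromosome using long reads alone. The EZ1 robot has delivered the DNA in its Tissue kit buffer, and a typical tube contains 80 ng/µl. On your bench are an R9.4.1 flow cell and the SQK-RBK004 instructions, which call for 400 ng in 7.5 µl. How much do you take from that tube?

Most of you will have said five microlitres. Now think about what else is in those five microlitres. You are adding elution buffer to an enzyme reaction, and this particular buffer is reported to inhibit rapid library preparation once you exceed two microlitres. Sodium azide may be responsible. You can hit the requested mass with beautiful DNA and get a worse library for it. Meanwhile, about 125 ng can close a chromosome. So when volume and mass conflict, let the mass go.

First, find out what the DNA is dissolved in. Your ceiling is 2 µl for EZ1 buffer and 7.5 µl for water.

Second, divide 400 by the concentration, take that volume or the ceiling, whichever is smaller, and bring it to 7.5 µl with nuclease-free water. For us, that means 2 µl of extract and 5.5 µl of water.

Third, work out the mass. Two times eighty is 160 ng, which clears 125, so carry on. Do not let a low A260/230 alone send you into a cleanup, because the buffer depresses that ratio.

Fourth, if a tube falls far short, or you really need all 400 ng, move the DNA into water. Use 1× AMPure beads, flick to mix, elute in about 20 µl, then requantify and redo the calculation.

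After sequencing, inspect every barcode. You want at least 50× coverage. Expect trouble below roughly 30×, a mean read length of 2 kb or a read N50 of 3 kb. If Flye leaves the chromosome open, try another assembler. If good DNA gives few reads, think of carryover before you add more.

Finally, the evidence here is narrow, and neither the strength nor the cause of the inhibition is established. Do not transfer these numbers to other buffers, newer chemistries or ligation kits. When in doubt, barcode a range of eluate volumes and a bead-cleaned control separately.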